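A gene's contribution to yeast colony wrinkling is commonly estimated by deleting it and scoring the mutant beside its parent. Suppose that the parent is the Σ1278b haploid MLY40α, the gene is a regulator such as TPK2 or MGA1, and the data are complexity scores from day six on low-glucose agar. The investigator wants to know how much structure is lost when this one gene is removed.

Make the deletion in a parent whose RIM15 is intact by sequencing, such as verified MLY41a. The reason follows from what each score contains.

Let W be the wild-type MATa score. Let d be the loss from the deletion, r the loss from defective RIM15, m the loss from being MATα, and i the extra loss when both genes are defective.

MLY40α carries the RIM15 nonsense allele 1216G>T, so it scores W − m − r. Its knockout scores W − m − r − d − i. Subtraction gives d + i. Because r is small, the parent looks normal, yet for tpk2Δ and mga1Δ, i is large and d is small. With intact RIM15, the same subtraction gives d alone.

To estimate the interaction, cross the RIM15⁺ knockout to a differently marked rim15Δ strain and score several segregants per genotype together. Comparing within one mating type cancels the modest m, leaving i = double-mutant loss − summed single-mutant losses.

This arithmetic is approximate, because scores are ordinal and the stop is typically milder than a full deletion.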